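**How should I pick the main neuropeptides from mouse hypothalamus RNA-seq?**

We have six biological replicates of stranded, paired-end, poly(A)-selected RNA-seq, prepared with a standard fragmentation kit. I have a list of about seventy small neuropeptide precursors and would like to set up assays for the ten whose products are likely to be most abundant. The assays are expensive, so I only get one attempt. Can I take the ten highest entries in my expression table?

Recalculate from the coding sequences (CDSs) before buying anything. Your table probably gives whole-transcript TPM. For a small precursor, the bulk of the reads can come from a long 3′ UTR, with very few from the part that encodes the peptide. Such a gene can make your top ten while yielding little product, and dividing by transcript length does not remove the imbalance.

1. Use splice-aware genome alignments, and confirm that the annotated CDSs fit them. Don't quantify against a CDS-only reference if its entries approach your fragment length.

2. Restrict counting to the precursor's start-to-stop region. This is the essential change, as the usual exon setting includes UTRs. Give multimappers fractional weights and merge paralogues that the reads can't separate.

3. Compute depth as aligned CDS bases divided by CDS length, counting any overlap between mates once. Whole-fragment counts would favour tiny CDSs, which many fragments only clip.

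4. For each mouse, compute CDS TPM = 1,000,000 × gene depth / total of all coding genes' depths. Sort on the six-mouse average.

5. Keep ordinary TPM for comparison, and divide each gene's 3′ UTR depth by its CDS depth. There's no accepted threshold, so judge against similarly long transcripts in that library. Widespread high ratios point to degraded RNA combined with poly(A) selection. A lone high ratio points to that gene's biology, annotation or mapping.

6. Open all likely picks and large rank changes in a genome browser. Make sure the mature peptide segment is covered, and go with the CDS order when UTR reads account for the discrepancy. If coverage is even, expect similar lists.

Your libraries suit this approach, whereas 3′-tag libraries would not. The imbalance's cause and frequency are unknown, and the correction is reasoned but unbenchmarked. It also cannot see translation, processing or peptide turnover, so try to check your shortlist by mass spectrometry.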